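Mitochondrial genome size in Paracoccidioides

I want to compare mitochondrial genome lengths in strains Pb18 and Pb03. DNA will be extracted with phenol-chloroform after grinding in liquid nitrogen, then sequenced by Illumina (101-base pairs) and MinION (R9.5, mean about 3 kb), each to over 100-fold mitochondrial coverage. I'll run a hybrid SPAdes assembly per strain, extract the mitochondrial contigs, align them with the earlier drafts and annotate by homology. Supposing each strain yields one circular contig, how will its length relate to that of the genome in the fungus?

What I would really be measuring is the length of a closed path through overlapping reads, so I ask what else could produce that path. A false join could insert sequence missing from the earlier drafts. But at over 100-fold coverage, each true junction should be crossed by dozens of independent nanopore molecules. If an added stretch did not belong, I would see reads clipped at its boundaries and others running directly between its flanks. Sporadic chimeras would hardly repeat the same join, so extra sequence more probably reflects AT-rich or repetitive regions that the drafts missed.

Could nuclear copies of mitochondrial DNA supply the signal? They would normally have much lower depth and lead into chromosomal flanks, which makes them unlikely to contribute to an evenly covered circle.

Could sequence be hidden instead? A tandem repeat longer than the reads could collapse and still allow closure. However, a 3 kb mean at this depth includes many longer reads, so the repeat would need to span many kilobases. Nothing here suggests one, and it would show as a step up in depth when the reads are mapped back. Ordinary short repeats should be bridged, while Illumina reads correct most nanopore indels.

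I therefore expect each contig, once any duplicated end overlap is trimmed, to closely match the length of one complete mitochondrial genome unit, even if the fungus carries those units as linear concatemers. The strains can be compared directly, and I would favour the new, read-supported lengths where they disagree with the drafts.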